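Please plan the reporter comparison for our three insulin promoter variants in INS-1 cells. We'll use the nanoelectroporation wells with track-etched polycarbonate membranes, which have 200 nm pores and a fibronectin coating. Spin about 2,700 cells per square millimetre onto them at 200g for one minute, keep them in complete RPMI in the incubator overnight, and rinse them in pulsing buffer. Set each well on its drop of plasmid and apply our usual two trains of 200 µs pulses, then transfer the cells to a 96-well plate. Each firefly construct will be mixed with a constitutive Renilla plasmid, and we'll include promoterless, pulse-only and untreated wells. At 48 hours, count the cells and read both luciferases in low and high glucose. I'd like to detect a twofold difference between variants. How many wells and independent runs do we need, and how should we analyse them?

At 2,700 cells per square millimetre, each cell has about 370 square micrometres of membrane, comfortably more than a rounded INS-1 cell covers. I therefore expect a single layer with good access to pores. Several times that density would risk stacking and uneven delivery, while far fewer cells would weaken the signal. A night in complete medium should allow attachment to fibronectin without exhausting nutrients, so I see no reason to alter the seeding or our usual pulses.

Delivery and recovery after transfer will vary between wells, but Renilla travels with the firefly plasmid and should absorb most of that. A strong Renilla promoter could draw transcription machinery away from the insulin promoter, though an identical mixing ratio makes a false ranking unlikely. Glucose might also raise Renilla itself. That would distort apparent induction, but should largely cancel between variants at the same glucose level, and the raw readings and cell counts will show it.

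Timing matters more. Luciferase reports hours of accumulated expression, so a brief secretion-style challenge would risk missing a transcriptional response. The last 24 hours should be enough, with separate wells for each glucose level because reading lyses the cells.

Independent runs will determine precision more than extra wells. If the difference between variants has a standard deviation of about 0.4 log2 units across runs, four runs give roughly 90 percent power for a twofold change after correcting for three comparisons. That variability is my assumption, and noisier runs would lower the power.

I will go ahead with four runs on separate passages. Each will use 24 wells, comprising three per variant at each glucose level and one of each control at each level, with low or high glucose applied from 24 to 48 hours. I will subtract background, average the log2 firefly-to-Renilla ratios within each run, and fit variant, glucose and their interaction with run as a block, reporting Tukey-adjusted fold differences and confidence intervals.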